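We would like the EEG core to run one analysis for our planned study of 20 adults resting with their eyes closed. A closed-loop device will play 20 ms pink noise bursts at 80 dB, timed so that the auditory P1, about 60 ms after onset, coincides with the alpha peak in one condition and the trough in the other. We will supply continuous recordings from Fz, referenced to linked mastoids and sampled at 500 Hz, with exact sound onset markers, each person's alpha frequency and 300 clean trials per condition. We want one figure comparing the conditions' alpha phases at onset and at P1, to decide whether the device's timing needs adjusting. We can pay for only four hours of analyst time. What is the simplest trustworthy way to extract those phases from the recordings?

What would I try first? I would bandpass around each person's alpha frequency, filter forward and backward, and read the Hilbert phase at onset and 60 ms later.

Is precision a problem? At 10 Hz, each 2 ms sample spans 360 × 10 × 0.002 = 7.2 degrees, which is adequate, and you have exact markers and plenty of trials.

Does the sound change what I am measuring? An 80 dB burst evokes a sizable response at Fz with energy in the alpha band, and it may also reset the rhythm. The phase at P1 therefore mixes ongoing alpha with that response, and a two-way filter smears the mixture back to onset. Both conditions could be pulled toward a common phase, making a good device look mistimed. More trials would not remove that bias.

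Could I subtract the average response? Within each condition, that would also remove the alpha that the device deliberately aligned. Pooling conditions assumes opposite phases and identical responses, which is partly what you are testing. Silent triggers would help, but you have not listed any.

Can I use only what precedes the sound? Yes, because the device's job is to predict where undisturbed alpha would be, and 60 ms is less than one cycle.

I would fit a sine and cosine at each person's alpha frequency, plus an offset and slope, to the unfiltered 300 ms ending just before each onset. Read the onset phase from the fit and advance it by 360 × frequency × 0.060 degrees. Plot each participant's circular mean by condition in two polar panels, labeling the second as predicted phase at P1.

I am fairly confident that this fits four hours and will reveal any meaningful timing offset. As one check, run the same fit on sound-free stretches to confirm that its 60 ms predictions are unbiased.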